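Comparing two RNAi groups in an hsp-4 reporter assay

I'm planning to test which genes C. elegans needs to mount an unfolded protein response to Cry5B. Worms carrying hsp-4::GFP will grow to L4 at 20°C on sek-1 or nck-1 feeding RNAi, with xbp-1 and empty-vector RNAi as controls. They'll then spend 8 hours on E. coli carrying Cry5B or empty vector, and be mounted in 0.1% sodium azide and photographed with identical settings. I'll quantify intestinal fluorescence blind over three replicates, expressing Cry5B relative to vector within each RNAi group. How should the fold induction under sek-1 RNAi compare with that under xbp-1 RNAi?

Let's draw the pathway first. Cry5B makes pores in the intestinal membrane and activates the p38 cascade, in which SEK-1 activates PMK-1. That cascade is needed for the toxin to switch on IRE-1 and XBP-1, which drive hsp-4 transcription. Our two knockdowns therefore interrupt the same route at different points.

Could sek-1 RNAi simply disable the reporter? It would have to suppress transgene expression or the core unfolded protein response broadly, and p38 is not generally required for either. Ordinary ER stress can still induce hsp-4 without it, and we have no particular reason to expect nck-1 RNAi to disable GFP either. A tunicamycin well would demonstrate the distinction, with induction retained under sek-1 RNAi and lost under xbp-1 RNAi.

We should also consider the ratio itself. Knocking down xbp-1 lowers basal fluorescence, so its denominator may approach gut autofluorescence, while incomplete sek-1 knockdown may leave some response. Either could separate the two ratios modestly, but neither should restore anything like full induction if the RNAi works. Existing knockdown should also largely persist through eight hours off the RNAi food. We can inspect background-corrected intensities alongside the ratios.

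So we expect similarly low fold induction under sek-1 and xbp-1 RNAi, near one or slightly above, against a clear rise in the empty-vector RNAi group. The sek-1 worms may be brighter in absolute terms because they retain basal XBP-1 activity, but Cry5B should add little in either group.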